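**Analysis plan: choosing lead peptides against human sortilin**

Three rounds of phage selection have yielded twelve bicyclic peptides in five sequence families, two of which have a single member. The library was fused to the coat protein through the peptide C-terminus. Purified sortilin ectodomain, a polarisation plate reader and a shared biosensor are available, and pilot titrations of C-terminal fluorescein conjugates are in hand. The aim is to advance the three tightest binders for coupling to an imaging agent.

The customary analysis would rank the pilot curves, reasoning that an end which carried phage can carry a dye. That inference is unsafe. A dye and linker may hinder binding where a protein fusion did not, and multivalent display may conceal an attachment penalty. A hit can appear a hundredfold too weak while giving an excellent fit. We will therefore reject no hit on one labelled form.

1. **Materials.** Each hit will be obtained unlabelled and labelled at each terminus separately, with short spacers and no other differences. If funds run short, unlabelled peptides take priority over the second label.

2. **Direct titration.** Sortilin will be titrated into about 1 nM conjugate, in replicate. Anisotropy will be fitted as r = r_free + (r_bound − r_free)f, with f = [S − √(S² − 4RL)]/(2L). Here R is total sortilin, L is total conjugate and S = R + L + Kd. Positional differences well beyond replicate scatter will be flagged.

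3. **Primary measurement.** Unlabelled affinity will come from surface plasmon resonance (SPR) or competition. Competition will start with 50–80% of tracer bound and be fitted to the full equilibrium using the tracer's own Kd. The shortcut Ki = IC50/(1 + L/Kd) neglects depletion and will not be used.

4. **Ambiguous results.** Values clustering near the sortilin concentration will be resolved by SPR. So will failures to displace another family's tracer, which may reflect separate sites.

5. **Decisions.** Unlabelled affinity alone will set the ranking. Apparently weak hits, particularly the two single-member families, stay in until measured unlabelled. Routine tracers must match their unlabelled parents within a few-fold.

6. **Follow-up.** Affinity will be measured again after the imaging agent is attached.

Evidence for this artefact is narrow, and establishes neither its frequency, its mechanism nor a preferred terminus. Steps 2 and 3 will show whether our hits are affected.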